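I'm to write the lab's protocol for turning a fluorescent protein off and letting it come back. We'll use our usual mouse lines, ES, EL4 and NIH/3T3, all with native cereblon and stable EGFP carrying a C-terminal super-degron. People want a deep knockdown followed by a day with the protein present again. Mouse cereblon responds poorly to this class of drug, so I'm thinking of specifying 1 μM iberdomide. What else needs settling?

The dose itself needs rethinking. Once 1 μM is washed off, EGFP heads upward at 3 h and then slips back at 6 h, right inside the period people want to use. Going down to 0.1 μM gives the same trouble. Could I just wash twice? Repeating the wash after 2 h doesn't stop it, though that rests on informal observation.

About 10 nM does avoid it, and I give up very little. Degradation is nearly as quick, and something like 10–15% remains instead of 5–10%. Within 3 h of washing, the signal is around seven-tenths of its original value, and it's still there at 24 h. I should warn everyone to expect incomplete recovery.

Someone will want to swap in another protein or line, and I can't promise the same curve for those. I'll require a 6 h exposure to vehicle, 10 nM and 1 μM, matched washes, and separate target and reference readings at 0, 3, 6 and 24 h.

For our existing EGFP lines, I'm writing 10 nM into the protocol.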